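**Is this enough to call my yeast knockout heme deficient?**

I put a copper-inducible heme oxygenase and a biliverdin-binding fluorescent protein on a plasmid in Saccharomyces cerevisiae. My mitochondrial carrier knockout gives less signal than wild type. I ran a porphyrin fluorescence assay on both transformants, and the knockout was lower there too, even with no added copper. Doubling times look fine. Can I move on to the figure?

**Best answer**

First measure both strains without the sensor. Your no-copper cultures may still express some oxygenase, and a knockout can respond to that drain on heme differently from wild type. Normal growth and matching chemistry cannot exclude this. A mutant that looks deficient with the construct can have surplus heme without it.

1. Grow each genotype with induced sensor, uninduced sensor, and empty vector, using the same medium, heme supply, and harvest time. Include empty vector at both copper levels.
2. Assay heme chemically per unit biomass and compute R = knockout / wild type. Base your claim about the gene on the empty-vector R.
3. Put a confidence interval on log(sensor R) − log(empty-vector R) using biological replicates. A clear departure from zero means the construct changes the effect.
4. Blot uninduced cells for tagged oxygenase.
5. Check the empty-vector result by pyridine hemochrome too. Subtract unheated blanks in your fluorescence assay, since protoporphyrin inflates it, and call any remaining conflict unresolved.

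The evidence for reversal is limited and bacterial, so only this check will tell you about your yeast.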